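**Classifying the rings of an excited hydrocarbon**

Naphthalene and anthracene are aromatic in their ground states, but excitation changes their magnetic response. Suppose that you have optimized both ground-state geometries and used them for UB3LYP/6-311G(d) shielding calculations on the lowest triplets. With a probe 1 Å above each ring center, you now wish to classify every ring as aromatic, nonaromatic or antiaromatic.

Reading the signs alone can mislead. Even with negligible spin contamination, UB3LYP places these triplets' NICS(1)zz values (−σzz at the probe) about 10–30 ppm above full π-space CASSCF, enough to make a nonaromatic ring appear antiaromatic. Where affordable, use CASSCF-GIAO optimized for the triplet, with every valence π electron and orbital active. Otherwise, repeat the calculation with UHF-GIAO, which tends to err oppositely, keeping geometry and basis fixed. Accept matching labels. When modest values straddle zero, quote both and classify the ring as probably nonaromatic.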